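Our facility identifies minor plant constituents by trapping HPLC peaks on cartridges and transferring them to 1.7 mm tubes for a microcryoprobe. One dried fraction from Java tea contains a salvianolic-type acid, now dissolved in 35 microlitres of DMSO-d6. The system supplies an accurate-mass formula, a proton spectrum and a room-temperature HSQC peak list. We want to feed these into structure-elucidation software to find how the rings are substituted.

Recount the C–H protons after adding D2O, before the software receives anything. A few microlitres suits an ordinary tube, so start with less here.

The reason follows from how peaks form. Area reflects proton number, and at fixed area, height varies inversely with width. A line twenty times wider is twenty times lower and can pass for baseline. Broad signals also decay during HSQC transfer delays, even in a cryoprobe. In these acids, broadening can affect single aromatic or oxymethine sites and spare the rest. Thus observed C–H ≤ true C–H, and software that equates them will propose overly substituted rings.

Exchange between conformations or hydrogen-bonded states is a plausible, untested cause. Water and heat could alter that exchange, but experience is limited, so check your own spectra for newly visible peaks and count even broad ones.

Next calculate missing H = formula H − observed C–H − exchangeable H, without assuming that every unseen hydrogen is exchangeable. If signals remain absent, acquire HSQC and HMBC near 328 K, then submit the completed list.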